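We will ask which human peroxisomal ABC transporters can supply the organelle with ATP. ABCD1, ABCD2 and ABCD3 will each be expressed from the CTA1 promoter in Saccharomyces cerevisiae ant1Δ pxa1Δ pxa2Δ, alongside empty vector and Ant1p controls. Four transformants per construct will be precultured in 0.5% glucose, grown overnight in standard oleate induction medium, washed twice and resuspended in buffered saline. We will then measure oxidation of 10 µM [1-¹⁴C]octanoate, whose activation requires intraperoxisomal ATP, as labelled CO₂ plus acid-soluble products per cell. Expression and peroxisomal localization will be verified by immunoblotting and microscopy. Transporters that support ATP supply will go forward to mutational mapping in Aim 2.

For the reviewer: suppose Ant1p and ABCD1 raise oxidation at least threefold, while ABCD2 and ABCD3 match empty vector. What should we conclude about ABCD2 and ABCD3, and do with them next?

A threefold rise with Ant1p and ABCD1 would show that the assay can detect restored octanoate oxidation in this strain. Immunoblotting and microscopy should exclude absent or mistargeted protein, and four transformants make a clonal accident unlikely. Octanoate can enter peroxisomes without an ABC transporter, so differing ability to carry the label is also an unlikely explanation.

The difficulty lies in the overnight culture. Oleate induces the CTA1 promoter and peroxisome proliferation, but as oleoyl-CoA it is also a substrate for the transporters being compared. With Pxa1p and Pxa2p gone, its import depends largely on the human protein. ABCD2 and ABCD3 are expected to handle unsaturated long chains well, whereas ABCD1 favours saturated very long chains. The strains may therefore enter the assay with quite different peroxisomal fatty acid loads.

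That could conceal ATP supply. To the extent that acyl-CoA is cleaved during transport, the imported fatty acid must be reactivated inside, consuming the same ATP that octanoate needs. Its breakdown also ties up CoA and oxidation enzymes, in competition with only 10 µM label. A transporter that delivers both ATP and oleate could thus match empty vector. Two washes remove external oleate, but leave lipid droplets that can keep releasing fatty acid in saline. Neither control excludes this, since the Ant1p and empty vector strains both lack that import route.

I cannot say that masking is more likely than a real difference between the paralogues. I am confident, however, that this design cannot distinguish them, and the risk falls on precisely the two proteins that would be dropped. The supportable conclusion is that ABCD2 and ABCD3 do not increase octanoate oxidation after growth on oleate, with their capacity to supply ATP unresolved.

I recommend repeating the whole panel after growth without oleate or Tween, which is itself a fatty acid source, before deciding on Aim 2. A glycerol or ethanol medium should permit expression, because CTA1 is derepressed when glucose is absent. Since expression and peroxisome numbers will probably fall, the applicants should reconfirm protein levels and localization in that medium. If ABCD2 or ABCD3 then raises oxidation, it should advance. If both remain at baseline while Ant1p and ABCD1 still rescue, setting them aside is reasonable.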